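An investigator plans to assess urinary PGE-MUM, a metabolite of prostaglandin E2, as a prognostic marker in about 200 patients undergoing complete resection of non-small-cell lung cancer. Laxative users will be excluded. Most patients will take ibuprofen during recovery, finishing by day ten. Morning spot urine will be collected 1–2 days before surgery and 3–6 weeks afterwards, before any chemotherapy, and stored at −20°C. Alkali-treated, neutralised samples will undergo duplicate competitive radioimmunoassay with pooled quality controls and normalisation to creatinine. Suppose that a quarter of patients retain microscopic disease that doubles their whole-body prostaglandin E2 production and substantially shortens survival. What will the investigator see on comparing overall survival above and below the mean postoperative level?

PGE-MUM reflects systemic prostaglandin E2 production, so patients with residual disease should excrete roughly twice as much. With a quarter affected, the cohort mean will be about 1.25 times the level in disease-free patients, placing the cutoff between the two groups' averages.

Ibuprofen could obscure that difference if it were still inhibiting cyclooxygenase at sampling. However, it acts reversibly and has a half-life of about two hours. The earliest postoperative sample comes eleven days after the last dose, which is more than a hundred half-lives and ample time for metabolite excretion to recover. It will not distort the comparison.

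Normal variation between people and between spot samples will put some patients on the wrong side of the cutoff, making the survival contrast smaller than that between patients with and without residual disease. Even so, the high group will contain a much larger share of those with residual disease. With adequate follow-up, the investigator should see shorter overall survival above the mean postoperative PGE-MUM level, with a hazard ratio greater than one.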